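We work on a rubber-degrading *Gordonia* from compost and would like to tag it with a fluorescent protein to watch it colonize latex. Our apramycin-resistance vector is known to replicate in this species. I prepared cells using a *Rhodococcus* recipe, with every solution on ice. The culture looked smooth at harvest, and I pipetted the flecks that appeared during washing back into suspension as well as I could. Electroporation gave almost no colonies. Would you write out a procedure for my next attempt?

Split your next culture and wash half at room temperature, keeping the other half cold. Flecks that appear during washing suggest that the borrowed recipe is aggregating your cells. Those inside a clump probably meet little DNA and an uneven field, so tuning the pulse first could miss the problem.

This advice rests on one *Nocardia* strain, and clumping is not a proven cause. Treat these settings as starting values for *Gordonia*.

1. Add 1 mL of overnight culture to 100 mL of brain heart infusion with 1% glycine and 0.25% Tween 80. Grow at 30 °C and 200 rpm to an OD600 near 1.2.
2. Divide the unchilled culture and spin at 2,400 × g for 10 minutes at 15 °C.
3. Give each half three deionized water washes and one 10% glycerol wash at its assigned temperature, with the same spin speed and time. About 25 mL per wash is reasonable. Watch every resuspension and compare the halves microscopically.
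4. Take each pellet up in about 0.375 mL of 10% glycerol. Match their densities, ice them equally, and use them at once.
5. Electroporate 40 µL with 5–6 µg of vector in a 1 mm cuvette at 1.25 kV, 25 µF and 100 Ω. Include no-DNA controls.
6. Add 400 µL of brain heart infusion and allow two hours at 30 °C. Plate on 50 µg/mL apramycin and incubate for three to five days.
7. Check that the controls are blank and verify colonies by PCR, retesting negatives because colony PCR can miss true transformants.

Calculate efficiency as colonies ÷ (µg of DNA × fraction plated). Put little weight on survival counts, since an entire clump grows as one colony. Repeat with independent cultures, and adopt the warmer washes if they consistently improve dispersion and yield.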